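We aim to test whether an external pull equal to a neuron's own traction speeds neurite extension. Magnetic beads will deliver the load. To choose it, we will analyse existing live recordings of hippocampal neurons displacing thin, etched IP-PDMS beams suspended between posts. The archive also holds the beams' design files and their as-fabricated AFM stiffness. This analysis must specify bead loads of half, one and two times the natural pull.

All three loads scale with beam stiffness, so we will establish its wet value before setting the magnet. Immersion can reduce stiffness by a factor near six. With an air calibration, even our nominal half load could be triple the natural pull. The factor is uncertain beyond one beam design, so we will measure directly.

1. We will immerse matching beams and press their centres sideways with a calibrated tipless cantilever of comparable stiffness k_c, tilted by θ.
2. Taking S as the force-curve slope on rigid substrate over that on the beam, we will obtain k = k_c/[(S − 1)cos²θ].
3. We will check linearity over the recorded displacements, using the full curve if needed, and repeat in warm medium. Little drift is expected over two days.
4. We will average kδ across single-cell midspan displacements δ that end in recoil, then multiply by 0.5, 1 and 2.

Simulations from the design files will neither stand in for k nor modify it. Omitting prestress could leave every bead load three to eight times too weak.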